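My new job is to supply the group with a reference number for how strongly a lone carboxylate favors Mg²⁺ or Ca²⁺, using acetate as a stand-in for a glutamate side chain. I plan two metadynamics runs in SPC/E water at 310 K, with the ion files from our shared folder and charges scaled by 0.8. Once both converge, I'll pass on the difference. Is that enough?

I must check each affinity against experiment, as well as the difference, before passing anything on. At 0.8, Ca²⁺ can bind too loosely while Mg²⁺ looks fine, faking a Mg²⁺ preference of about 3 kJ/mol. Convergence won't cure a force-field error.

If our files are CA_3s, MG_s3 and acetate_sc3, that bias is there, and using 0.85 for just the calcium system gets both into range. With other files, 0.85 is only my first try if calcium underbinds. I'll hold back the reference number until I've adjusted whichever ion misses and both agree with experiment.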